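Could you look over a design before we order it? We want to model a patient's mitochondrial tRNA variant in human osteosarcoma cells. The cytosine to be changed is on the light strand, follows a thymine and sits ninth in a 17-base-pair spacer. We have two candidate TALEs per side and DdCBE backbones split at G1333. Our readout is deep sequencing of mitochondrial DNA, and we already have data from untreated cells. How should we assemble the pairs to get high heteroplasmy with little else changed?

Put G1333-C on the TALEs recognizing the heavy strand, and G1333-N on those recognizing the light strand. The placement of the halves influences which strand is edited, and a central cytosine is favoured when the C-terminal half is on the TALE reading the opposite strand. An arbitrary assignment could make your site look poor.

This rule rests on one mouse cell line, with little evidence for light-strand targets, so build one reciprocal pair too. Sort transfected cells and sequence both arrangements after a week. Then try all four TALE pairings in the better one, sequencing the whole mitochondrial genome and marking down pairs with off-target sites above 5% heteroplasmy.

For your chosen pair, divide the mean cytosine-to-thymine frequency at non-target positions by the untreated value. If it is severalfold above background, reduce expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, a T2A link between the monomers, or both. Expect to get close to background, but measure the tRNA edit again because it may also drop.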